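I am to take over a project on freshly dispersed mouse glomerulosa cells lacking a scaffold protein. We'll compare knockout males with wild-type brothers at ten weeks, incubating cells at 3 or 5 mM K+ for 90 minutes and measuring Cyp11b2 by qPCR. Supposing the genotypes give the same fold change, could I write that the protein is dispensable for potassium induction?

Genetic background is what a reviewer would query first, and using littermates answers that. I'm more uneasy about drawing a general negative from a single sort of donor. Removing a component reveals its job only when the process is running. If it is idle in the chosen material, essential and irrelevant components look alike.

So would my wild-type cells induce the gene at all? Male C57BL/6 adrenal fragments apparently don't with this stimulus, whereas female ones roughly double the transcript. There's no established explanation, the male data are scant, and for dispersed cells this is only a suspicion. Still, deleting calcineurin's regulatory subunit in the glomerulosa lowers aldosterone in females without a clear male phenotype. Two matching values near 1.0 could lead me to dismiss a real regulator.

I'll make females the main comparison. First I'll test wild-type female cells for a shift of about one cycle, copying the fragment method's overnight diet of under 0.02% potassium, although I don't know that it's needed. Any males will be analyzed separately, since pooling could halve the effect. I'll call the protein dispensable in this assay only if wild-type females clearly induce Cyp11b2 and their knockout sisters match them within tight limits.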